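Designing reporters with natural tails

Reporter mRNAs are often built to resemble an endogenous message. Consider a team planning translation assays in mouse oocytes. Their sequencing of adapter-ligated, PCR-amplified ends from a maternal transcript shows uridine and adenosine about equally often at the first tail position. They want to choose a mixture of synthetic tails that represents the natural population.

An equal mixture copied from these reads could devote half the reporters to a tail that is rare in oocytes. Amplified ligation products sometimes show much more initial uridine than other preparations, and deeper sequencing preserves any such bias. Before ordering, sequence ribodepleted RNA from stage-matched oocytes. Among a few dozen reads spanning this transcript's tail junction, determine where uridine appears and in what proportion. Build in only the features that both preparations support. No established factor corrects the amplicon percentage, so the second measurement cannot be replaced by rescaling.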